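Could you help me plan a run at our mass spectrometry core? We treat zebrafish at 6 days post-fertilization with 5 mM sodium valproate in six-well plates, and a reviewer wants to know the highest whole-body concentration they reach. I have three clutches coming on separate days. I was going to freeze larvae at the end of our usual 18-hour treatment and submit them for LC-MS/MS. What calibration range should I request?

Most people would start with that overnight sample, expecting the longest soak to give the most drug. However, these larvae already have functional livers and kidneys, and neither uptake nor clearance has to stay constant. Expect valproate to triple between 5 minutes and 1 hour, then return to about its 5-minute level by 18 hours. Your endpoint could miss most of the peak.

The key change is to collect at 5 minutes, 30 minutes, and 1, 3, 8 and 18 hours. The peak time is unknown and not every laboratory sees a decline, so let this series decide.

Request larval-matrix standards equivalent to 5–500 µM in tissue, adjusted for extraction dilution, because internal levels may be just 1–3% of the bath. Pool six or more larvae per time from each clutch, rinse for 15 seconds in 1% bovine serum albumin, and include briefly dipped, rinsed larvae to measure carryover.

Report the highest observed concentration with its time. If levels drop, examine bath concentration, pH, larval health and metabolites before offering a cause.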